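Can a measurement stay level while its parts change?

In trypanosomes, certain transcription termination defects raise polyadenylated antisense RNA at particular sites. Libraries that capture antisense more broadly barely register these peaks, probably because abundant unchanged RNA swamps the small fraction that responds.

In inflamed mouse lungs, a treatment that removes conventional dendritic cells can leave the total dendritic cell count steady. Inflammatory cells counted in the same gate increase enough to cover the loss, so the treatment seems ineffective.

Totals can hide changes by dilution or by subtraction.

**Exercise**

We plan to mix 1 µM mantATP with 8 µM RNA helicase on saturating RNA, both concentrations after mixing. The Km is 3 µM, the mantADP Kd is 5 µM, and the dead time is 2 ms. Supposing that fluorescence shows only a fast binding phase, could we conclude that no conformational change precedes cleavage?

**Solution**

Fluorescence totals every nucleotide state, so gains can meet losses, as in the lung. Only about 8/(8 + 5), or 62%, of the product stays bound. Dimming on release could offset brightening from a rearrangement. For this enzyme that is only a suspicion, but the conclusion is unsafe.

Repeat with a rapidly binding, hydrolyzable analog whose diphosphate Kd is well below 8 µM, ideally 1 µM or less. A rearrangement that limits cleavage will share its rate, so establish their order with identically labeled ATPγS. A slow phase that persists without appreciable hydrolysis supports a change before cleavage.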